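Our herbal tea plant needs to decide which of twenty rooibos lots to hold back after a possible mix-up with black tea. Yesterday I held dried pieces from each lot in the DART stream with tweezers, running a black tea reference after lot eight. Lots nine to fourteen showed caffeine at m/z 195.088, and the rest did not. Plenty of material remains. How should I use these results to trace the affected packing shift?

Repeat the screen before tracing any shift, and keep the lots on hold meanwhile. Your positives directly follow the reference. Unprotected dried leaves can char and release fragments into the inlet, so that caffeine may have come from black tea lodged in the instrument.

Inspect and clean the interface first. Then, wearing gloves, fold 7 cm cellulose filter discs into quarters to form cones. Load 10 mg into each tip and close it by clamp pressure alone. Caffeine vapour crosses the paper, while the crumbs stay inside. Centre every tip identically on the gas axis in a 3 cm gap, keeping the clamp clear of the flow.

Begin with positive mode, helium at 3 L/min, 350 °C, a 50 V grid and 30 seconds. Check in triplicate that rooibos mixed with a little black tea gives caffeine above three times the noise. Run several portions per lot in shuffled order, with an empty cone first and after every positive.

Match lots to shifts only when caffeine recurs after a clean blank. Clearing a lot of trace caffeine requires extraction and LC-MS/MS.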